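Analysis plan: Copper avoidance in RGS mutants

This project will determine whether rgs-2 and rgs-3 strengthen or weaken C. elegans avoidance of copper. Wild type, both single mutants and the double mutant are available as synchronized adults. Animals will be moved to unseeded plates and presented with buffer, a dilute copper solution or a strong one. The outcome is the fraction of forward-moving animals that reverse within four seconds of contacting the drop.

The direction of an RGS avoidance phenotype can depend on time off food. With quinine, early failure gives way to hypersensitivity at roughly 30 minutes in single mutants and 45–60 in the double. A shared endpoint could therefore assign opposite effects to strains making the same transition at different speeds. Whether copper behaves this way is uncertain, and the design will check it.

Sampling: All four genotypes will receive each solution at 10, 30, 45 and 60 minutes, using independent groups with staggered transfers. Each condition will include at least 40 animals across three days, giving precision near 20 percentage points. Later times will be added if any curve is still rising.

Analysis: For each dose, we will plot D(t) = mutant fraction at time t − wild-type fraction at time t, which allows for declining wild-type avoidance. Logistic regression will test the genotype-by-time interaction.

Interpretation: Negative D at the strong dose indicates response failure, and positive D at the dilute dose indicates hypersensitivity. Conclusions will use whole curves and specify dose and time.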